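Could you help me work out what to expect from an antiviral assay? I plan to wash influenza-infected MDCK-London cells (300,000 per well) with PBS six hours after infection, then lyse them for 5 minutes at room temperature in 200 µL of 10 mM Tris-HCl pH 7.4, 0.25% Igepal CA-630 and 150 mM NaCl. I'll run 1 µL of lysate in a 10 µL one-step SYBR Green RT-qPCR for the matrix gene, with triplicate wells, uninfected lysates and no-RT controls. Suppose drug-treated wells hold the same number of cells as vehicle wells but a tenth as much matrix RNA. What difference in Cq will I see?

Let's start with what reaches the tube. We have 300,000 cells in 200 µL, so 1 µL carries about 1,500 cell equivalents, or very roughly 15–30 ng of RNA. The ten-fold dilution into the reaction leaves 0.025% Igepal, 15 mM added NaCl and 1 mM added Tris.

Could that unpurified material inhibit the enzymes? Reverse transcriptase and Taq generally tolerate this much non-ionic detergent and salt, and our PBS wash removes most of the medium. We also have the same cell number and buffer in both groups, so any modest loss of reverse transcription yield shifts both Cq values together and cancels. To move our difference by a whole cycle, we would need a two-fold difference in yield between nearly identical lysates, or amplification efficiency falling to about 70%. Neither is likely here.

Next we ask whether the treated signal could sink into background, since SYBR Green also reports primer dimers. Six hours into a productive infection, matrix RNA is abundant, and a tenth of it from 1,500 cells should remain comfortably measurable. Our uninfected lysates and melt curves will show that margin, while the no-RT controls cover DNA contamination.

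So we can use the ordinary calculation, in which the Cq shift is log(10) divided by the log of the amplification factor per cycle. With perfect doubling we get 3.32 cycles, and at 90% efficiency we get about 3.6. We should expect the drug-treated wells to come up about 3.3 cycles later than vehicle, so a vehicle Cq of 18 would become roughly 21.3.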